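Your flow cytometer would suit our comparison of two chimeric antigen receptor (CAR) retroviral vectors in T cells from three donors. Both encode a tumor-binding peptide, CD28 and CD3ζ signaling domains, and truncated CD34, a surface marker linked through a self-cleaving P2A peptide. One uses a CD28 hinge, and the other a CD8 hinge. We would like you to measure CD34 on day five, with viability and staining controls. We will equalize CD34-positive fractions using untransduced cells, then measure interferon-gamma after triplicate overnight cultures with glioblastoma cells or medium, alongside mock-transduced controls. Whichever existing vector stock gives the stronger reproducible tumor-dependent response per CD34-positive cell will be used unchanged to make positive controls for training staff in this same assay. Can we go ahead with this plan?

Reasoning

By day five, the CD34 signal should mostly reflect integrated vector. Protein carried in with the particles can mark cells early on, but activated T cells degrade it and roughly halve what remains with each division, so little should be left to distort your count. The positive fractions could also drift after you equalize them, although an overnight culture allows only about one division. Even a ten percent growth advantage would move a thirty percent fraction to just thirty-two.

The receptor and its marker do part company after translation. P2A yields separate proteins that turn over independently, and the hinge can affect how much receptor stays on the surface, so equal CD34 fractions need not mean equal CAR density. The stocks may also deliver different copy numbers per cell. That would matter if you were claiming that one hinge is intrinsically better. However, you are choosing an existing stock to use unchanged in the same assay, so any advantage in expression is part of what you want to select.

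Meanwhile, receptors with CD28 and CD3ζ domains can signal without a target while the cells expand, which risks raising background interferon-gamma or blunting the later response. Raised background would appear in your medium wells, and a blunted response would rightly count against that stock as a positive control. Donor T cells might also react to the tumor's foreign HLA, but your mock-transduced controls measure that contribution.

Finally, the glioblastoma cells respond during the night, raising PD-L1 as interferon-gamma accumulates and dying as they are attacked. Both could limit secretion and narrow the gap between the vectors. Yet the same feedback will operate when your trainees run the assay, so the overnight total is the relevant measure, and triplicates across three donors give you a reasonable check on its consistency.

I am confident that none of these effects undermines the choice you need to make, so yes, please go ahead as planned.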